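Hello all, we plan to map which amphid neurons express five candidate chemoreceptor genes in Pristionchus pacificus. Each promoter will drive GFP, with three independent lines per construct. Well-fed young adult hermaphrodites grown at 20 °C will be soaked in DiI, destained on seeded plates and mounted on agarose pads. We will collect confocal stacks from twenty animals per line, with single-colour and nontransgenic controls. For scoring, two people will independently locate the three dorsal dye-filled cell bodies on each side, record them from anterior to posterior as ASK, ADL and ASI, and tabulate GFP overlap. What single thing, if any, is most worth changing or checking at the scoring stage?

We can clear the optical worries first. DiI bleeding into the green channel or autofluorescence could mimic overlap, but the single-colour and nontransgenic controls cover both. Mosaic transgenes could hide a positive neuron, though three lines and twenty animals per line make a consistent miss unlikely. Mounting can roll or compress the head, which confocal stacks should let us untangle.

That leaves the dye, which also determines which neurons we have available to name. The dorsal ASK, ADL, ASI trio is a C. elegans staining pattern. Filling depends on the sensory endings and their surroundings, so a homologous neuron can keep its position in another species and still stay dark. As we recall it, the P. pacificus pattern does differ, with the ASI homologue filling poorly or not at all, although that detail needs confirming.

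Suppose it is right. Asked to find three dorsal cells, we would either discard animals showing two or recruit a neighbouring filled cell and call it ASI. A reporter in that neighbour would be misassigned, while true ASI expression would be scored as negative. Our two scorers could agree perfectly, because both would be following the same rule, and additional lines would only repeat the error.

So the thing most worth changing is the assignment of names by order, which carries a real risk of systematic misidentification, especially for ASI. Before tabulating, we should build the scoring key from P. pacificus amphid anatomy, checking cell body position and process morphology in our own stacks, and leave unmatched or GFP-positive, dye-negative cells unnamed until their anatomy identifies them.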